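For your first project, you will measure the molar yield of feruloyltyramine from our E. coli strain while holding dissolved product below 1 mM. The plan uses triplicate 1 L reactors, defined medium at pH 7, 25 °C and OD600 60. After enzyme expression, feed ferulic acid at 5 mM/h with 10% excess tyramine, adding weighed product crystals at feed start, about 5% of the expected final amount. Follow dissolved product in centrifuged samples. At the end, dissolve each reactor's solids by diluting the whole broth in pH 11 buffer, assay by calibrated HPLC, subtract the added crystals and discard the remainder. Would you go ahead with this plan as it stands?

We are making product at up to 5 mM/h, and 1 mM is only about 0.3 g/L, so nearly all of it must leave solution as it forms. The first worry is supersaturation while we wait for nucleation, but adding crystals at feed start deals with that. Feruloyltyramine is an aromatic amide, largely uncharged at pH 7, and should be poorly soluble at 25 °C. We are inferring that its solubility is low enough and crystal growth fast enough, but the centrifuged samples test exactly that, so a failure would be visible.

Next we ask whether the solids could distort the yield. Sampling a slurry of crystals and dense cells would be unreliable, but we are dissolving each whole reactor, which also captures product associated with cells. The two phenolic groups should have pKa values around 9 to 10, so ample pH 11 buffer will raise solubility greatly. Amide hydrolysis is slow under those conditions. Phenolates can oxidise on prolonged standing, but an ordinary dissolve, dilute and inject workup gives little time for that, and we are keeping none of the alkaline material.

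The seed correction is small. Even a 10% error in the amount of seed would shift the result by only about 0.5% of the expected product, and weighing will do much better than that. Ferulic acid is the limiting substrate, so the amount fed gives us a clear denominator. If the cells cannot keep up with the feed, or divert some substrate, that lowers the real yield of this process without making the measurement wrong. HPLC separates the remaining substrates from product, and triplicate reactors show the variation between runs.

We see little risk of a misleading yield, and the dissolved concentration is already being monitored, so we would go ahead as planned.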